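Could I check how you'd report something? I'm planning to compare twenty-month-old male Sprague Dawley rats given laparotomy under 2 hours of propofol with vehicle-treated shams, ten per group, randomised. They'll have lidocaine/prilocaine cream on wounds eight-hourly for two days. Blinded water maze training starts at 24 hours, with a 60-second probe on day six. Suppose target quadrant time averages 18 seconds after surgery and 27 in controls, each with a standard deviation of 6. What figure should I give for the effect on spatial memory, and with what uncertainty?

Let's follow one operated rat. He spends two hours under propofol, during which we keep him warm and oxygenated, and wakes with a sore abdomen. Propofol clears quickly, so even at his age little sedation should remain at 24 hours. He is still tender when we first lower him into the pool, though, and may swim slowly. By day six, the cream is days behind him, the wound is knitting and he has had repeated practice.

Could weakness produce our result? It could lengthen early escape times and reduce platform crossings, since both depend on distance covered. Quadrant time depends mainly on where he chooses to swim, and a slow rat who remembers still stays near the target. If he takes roughly five seconds to get there, halving his speed costs five more, only part of which he would have spent in that quadrant. To lose nine seconds, he would need severe slowing or prolonged floating, which is unlikely by then and would be obvious in the tracks.

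Could he have learned less while recovering? Yes, because he trains during the postoperative inflammatory period. That is part of the postoperative impairment we are measuring, although it means we cannot separate poorer learning from poorer retention. He also received both propofol and surgery, so the effect belongs to the combination.

Now we can calculate. The difference is 9 seconds, and its standard error is 6 × √(2/10), or 2.68 seconds. With 18 degrees of freedom, we multiply by 2.10 to get a margin of 5.6 seconds.

We should report that laparotomy under propofol reduced target quadrant time by 9 seconds (95% confidence interval 3.4 to 14.6; p ≈ 0.004), consistent with impaired spatial memory. That is 30% versus 45% of the probe, with chance at 25%, and a standardised difference of 1.5. We would give probe swim speed alongside it.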